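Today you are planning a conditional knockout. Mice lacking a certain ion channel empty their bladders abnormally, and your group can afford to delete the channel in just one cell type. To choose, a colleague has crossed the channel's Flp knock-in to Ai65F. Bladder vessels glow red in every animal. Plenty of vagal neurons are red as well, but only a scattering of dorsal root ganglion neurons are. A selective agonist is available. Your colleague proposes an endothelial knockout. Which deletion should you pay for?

You cannot choose yet, because both halves of the argument could be wrong. Ai65F has its own promoter and can produce tdTomato in vessels of the bladder, trachea and gut with no Flp at all. Regard those vessels as probable background. Meanwhile, the dark neurons may well express your channel.

First, and above all, get mice carrying only the reporter. Image the bladder and every other tissue behind your decision, matching copy number, staining and exposure. A clean lung tells you nothing about a bladder.

Second, compare genotypes one cell type at a time. A nerve may need Flp while the vessel beside it does not.

Third, strike out whatever both genotypes share. If that includes vessels, the endothelial knockout has lost its rationale, unless something independent, such as in situ hybridization, finds the channel there.

Fourth, save developmental explanations for label that requires Flp. Red cells without adult transcript could reflect either history or leak.

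Fifth, apply your agonist to neurons from each ganglion, recording red and dark cells alike. Red responders divided by all red cells gives predictive value. Red responders divided by all responders gives sensitivity. The first can be high while the second is dreadful, and a cross that catches most vagal responders can miss most spinal ones.

Sixth, where label is sparse, repeat the assay in intact ganglia, in case culture changed the responses, and try another reporter. If that is sparse too, suspect the driver. Making it homozygous might help, although that is untested.

The vascular evidence is qualitative and its mechanism unknown, so if your matched controls are clean, pursue the vessels. But if the controls glow and many dark neurons respond, the sensory neuron deletion is the better supported purchase.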